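Where does the error go when a model is not allowed to be right?

In fats, crystal forms can be estimated from the fading of a magnetic resonance signal. Give each form just one fading pattern, and the fit finds crystals that do not exist. Their term is probably standing in for signal that the other patterns cannot describe.

In pollutant uptake by plastics, an early rush precedes a slow climb. Require a single exponential starting at zero, and the rush is disguised as a faster climb, although the fit looks good. Both times, the error moves into a number that was left adjustable.

**Try it yourself**

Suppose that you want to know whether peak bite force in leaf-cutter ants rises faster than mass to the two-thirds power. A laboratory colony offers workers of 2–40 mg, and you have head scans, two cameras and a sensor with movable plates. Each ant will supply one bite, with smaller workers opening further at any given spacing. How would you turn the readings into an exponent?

Reaching peak force requires a model of force against angle, so ask what that model might hold rigid.

| Case | Tempting restriction | Where the error goes |
|---|---|---|
| Fat | One pattern per form | Crystal fractions |
| Plastic | One exponential from zero | Rate constant |
| Ants | One optimal angle | Scaling exponent |

With a single narrow optimum, small workers would look badly handicapped, and correcting them would lower the exponent. You could understate how disproportionately strong large workers are. The analogies cannot supply that direction. It comes from limited evidence in one species that smaller workers peak at wider angles.

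**What to do.** Allow the optimum to change with size, because a wide bite may be close to ideal for a small ant.

- Vary spacing within size classes of at least eight ants, each within about 25% of a scanned specimen's mass.
- Standardise bite direction and leverage.
- Fit each class's optimum using its anatomy, and share one only if the data agree.
- Divide each force by its size-specific fraction of peak, then fit the log-log slope.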